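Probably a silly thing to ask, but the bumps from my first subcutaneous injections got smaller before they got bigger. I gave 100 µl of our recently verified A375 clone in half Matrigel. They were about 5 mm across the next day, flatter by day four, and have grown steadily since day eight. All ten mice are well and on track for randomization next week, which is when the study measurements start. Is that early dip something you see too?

Yes, that early dip is normal for subcutaneous injections in Matrigel, and your timing is typical. Nothing you describe suggests a problem with the cells or your technique.

The bump you saw the next day was mostly what you injected. A volume of 100 µl would make a sphere just under 6 mm across, so 5 mm is about right for the gel plug with a little local swelling. Over the next few days, the fluid is absorbed, the swelling settles and the gel compacts. Some of the injected cells also die before a blood supply develops. The survivors keep dividing, and their growth becomes visible once it outpaces the shrinking plug. For A375, steady growth from around day eight fits well.

Go ahead with randomization as planned. The dip came before your study measurements start, so it won't affect the analysis. Use the size window in your protocol, commonly around 100 to 150 mm³, calculating volume as length times width squared, divided by two, with width as the shorter dimension. With ten mice, it helps to rank them by volume and randomize within blocks of similar size, so the groups start with comparable means.

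A375 tumors can double in a few days once established, so a quick caliper check a couple of days before randomization will keep you from overshooting the window. After that, measure two or three times a week, ideally with the same person holding the calipers and blinded to group. Close the jaws until they just touch, since these tumors are easy to compress, and record body weight and the condition of the overlying skin at the same time.

For your next cohort, keep the injection procedure the same. Just record first-week bumps as injection plugs, and count a tumor as established once it has grown over two or three consecutive checks.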